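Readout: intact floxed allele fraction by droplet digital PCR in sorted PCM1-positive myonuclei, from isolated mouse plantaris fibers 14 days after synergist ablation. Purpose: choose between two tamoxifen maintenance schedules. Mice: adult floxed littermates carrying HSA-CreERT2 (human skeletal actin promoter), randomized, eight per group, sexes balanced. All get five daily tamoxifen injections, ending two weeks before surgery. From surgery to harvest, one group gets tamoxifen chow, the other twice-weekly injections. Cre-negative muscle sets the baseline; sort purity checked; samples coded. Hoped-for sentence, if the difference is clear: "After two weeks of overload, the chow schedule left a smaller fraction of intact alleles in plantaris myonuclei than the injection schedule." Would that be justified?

The first thing to establish is whether anything remains for maintenance dosing to act on. Your induction should recombine most existing myonuclei, but HSA-CreERT2 spares satellite cells. Overload makes their progeny fuse into fibers, bringing intact alleles that can then be recombined if tamoxifen is present. The schedules therefore have a real opportunity to differ. Any drug lingering from induction is common to both randomized groups.

Overload also brings in inflammatory and stromal cells, whose intact alleles could distort the fraction. Isolating fibers, sorting for PCM1 and checking purity address that. Cre-negative muscle defines the unrecombined level, and coding protects against biased handling.

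Chow does more than deliver tamoxifen, though. Mice often eat less of it and lose weight, which could reduce early dosing, hypertrophy and satellite cell fusion. Tamoxifen also acts on estrogen receptors, while repeated injections add vehicle and handling stress. The chow group could thus end up with a smaller intact fraction because fewer new nuclei arrived, even if those nuclei were recombined no more efficiently.

Would that make your sentence false? It says that one schedule left a smaller fraction of intact alleles in myonuclei at a specified time. Effects on appetite or fusion are part of what each schedule does, and you measure the resulting fraction directly. They would matter for a claim about recombination efficiency or unaffected muscle growth, but your sentence makes neither. Similarly, nuclei that fuse after the last injection may still be intact at harvest, but that is a real consequence of intermittent dosing.

Finally, the comparison rests on eight randomized mice per group, with sexes balanced. That could miss a small difference, but you are making the claim only if the difference between the groups of animals is clear.

Yes, a clear difference in that direction would justify the sentence as written. Go ahead as planned.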